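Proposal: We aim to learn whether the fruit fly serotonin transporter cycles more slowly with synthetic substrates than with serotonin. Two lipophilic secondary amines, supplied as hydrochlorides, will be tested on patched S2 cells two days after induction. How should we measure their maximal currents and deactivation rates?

Review: A lipophilic weak base does not stay on the side of the membrane where you put it. Its uncharged form enters the cell, acts there, and returns during rinsing. Your amines could therefore inhibit from within and later restart transport from outside. Small currents with long tails would seem to confirm slow cycling twice over.

Findings vary among laboratories, and the fly protein needs its own check. Begin at external pH 5.5 to limit entry, confirming that serotonin's Km shifts only modestly. Acid alone can leave a falsely slow tail, so end each 5-second, nearly saturating pulse by moving straight into saturating blocker within 100 ms. Try 100 µM cocaine at pH 5.5, after establishing that it blocks this transporter rapidly. Run serotonin the same way. If rebinding accounts for the whole lag, all three substrates should then decay at one rate.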